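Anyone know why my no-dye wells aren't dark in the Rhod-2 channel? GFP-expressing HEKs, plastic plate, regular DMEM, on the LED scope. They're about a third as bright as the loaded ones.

My best bet is background from the DMEM and the plastic, since phenol red, serum and polystyrene can all contribute. GFP leaking into the channel is next, especially with bright expression and a multiband filter set.

Look at where the light is in a no-dye well. If the gaps between cells are just as bright, it's medium, plate, stray light or camera offset. Take a frame with the LED off to check the last two, then wash twice and image in HEPES-buffered HBSS with calcium and magnesium. If a buffer-only well still glows well above the dark frame, switch to black-walled, glass-bottom plates.

If the cells themselves stand out, and the greenest are also the reddest, it's GFP. Untransfected cells will confirm that. Make sure the blue LED is off during the red exposure, and use single-band filters, roughly 545/25 excitation and 605/70 emission. Green and lime LEDs can be broad enough to excite GFP. Phosphor-converted 565 nm ones also have a peak near 425 nm that may slip through the excitation filter, so if you have one and must keep a multiband emitter, add a 450 nm longpass in front of that LED and see whether the no-dye cells fade.

Your loaded wells may also just be dim, so compare again after subtracting the dark frame, with identical exposure and no autoscaling. Rhod-2 is faint at resting calcium, and a few micromolar ionomycin should give a big jump. If it doesn't, try fresh Rhod-2 AM at 2 to 4 µM with 0.02% Pluronic for 30 minutes without serum, then wash and wait 20 minutes.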